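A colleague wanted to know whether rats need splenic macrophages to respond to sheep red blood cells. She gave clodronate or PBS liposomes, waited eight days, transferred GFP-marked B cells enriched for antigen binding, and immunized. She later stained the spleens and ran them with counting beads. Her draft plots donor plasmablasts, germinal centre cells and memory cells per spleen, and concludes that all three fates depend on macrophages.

Every subset count is the size of the B cell pool multiplied by that subset's frequency within it. In mice, clodronate can shrink the pool profoundly despite an eight-day wait, so her plots could reflect general B cell loss. The evidence is thin and differs between labs, so she should first plot total B cells in her own rats, plasmablasts included, and report any loss separately.

If the pool shrank, her main measure should be 100 × donor subset events ÷ total B cell events in the same spleen, using host B cells if donors are abundant. She should compare log values, blocking by experiment.

Because transfer followed depletion, she also needs unimmunized recipients of both treatments. Matching donor frequencies support this normalization, whereas matching donor counts favour her original analysis. If neither matches, she should divide responding counts by each treatment's mean unimmunized donor count.

A selective macrophage requirement is supported where a subset falls both after normalization and as a share of donor cells.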